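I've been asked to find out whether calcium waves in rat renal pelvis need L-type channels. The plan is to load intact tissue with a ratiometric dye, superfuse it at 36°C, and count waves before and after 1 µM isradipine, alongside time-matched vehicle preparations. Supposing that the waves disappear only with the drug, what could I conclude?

Most people would worry about the tissue running down, but the vehicle preparations cover that.

What bothers me is letting one drug at one dose identify a mechanism. Whatever else it disturbs gets booked to its official target. Autophagy assays have this trouble: long exposure to a blocker of cellular recycling can change reporter spot counts even in cells incapable of that recycling, possibly through other processes.

Isradipine also inhibits T-type channels, so I could overstate L-type dependence. In rat this is only a suspicion, but in mouse pelvis 1 µM isradipine abolishes detectable waves while 1 µM nicardipine spares their frequency and spread. T-type block may explain the first result, and relatively resistant Cav1.3 L-type channels the second.

I could conclude only that the waves are isradipine-sensitive. I'll compare both dihydropyridines and the T-type blocker TTA-A2 from 1 nM to 10 µM. Suppression by both dihydropyridines below 1 µM would support L-type dependence.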